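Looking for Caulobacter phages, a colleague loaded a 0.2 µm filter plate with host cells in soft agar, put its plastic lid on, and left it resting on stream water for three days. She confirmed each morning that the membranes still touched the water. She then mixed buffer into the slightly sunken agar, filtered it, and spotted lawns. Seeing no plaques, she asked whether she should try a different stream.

This attempt cannot rule out the stream. Sunken agar suggests liquid loss, which occurs under loose lids even with wet membranes and can abolish phage recovery. She should repeat it with adhesive PCR film pressed tightly over every well, inside a closed tray wrapped with Parafilm. Phage entry requires no evaporation, and limited air need not stop enrichment. Because the benefit is unconfirmed for her host, she should also run water spiked with a known phage, checking for amplification and steady well volumes before accepting a negative.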